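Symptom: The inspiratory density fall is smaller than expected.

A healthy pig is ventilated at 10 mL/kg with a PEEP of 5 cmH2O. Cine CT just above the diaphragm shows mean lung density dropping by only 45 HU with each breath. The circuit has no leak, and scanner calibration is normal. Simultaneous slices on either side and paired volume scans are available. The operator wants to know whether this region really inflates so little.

The tissue probably inflates more than the trace suggests. Inspiration shifts lung caudally, and in pigs the tissue arriving from nearer the hila is usually denser, by around 3 HU/mm. This offsets part of the fall.

Mask large vessels and bronchi, then fit inspiratory density against slice position to get g, counting cranial as positive. Register the volumes deformably to get caudal travel, d. Subtract g × d from the observed change. With 3 HU/mm and 3 mm, −45 becomes −54 HU.

Not every laboratory finds this gradient, so test this unvalidated estimate by comparing tracked tissue with a fixed plane in your volumes.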